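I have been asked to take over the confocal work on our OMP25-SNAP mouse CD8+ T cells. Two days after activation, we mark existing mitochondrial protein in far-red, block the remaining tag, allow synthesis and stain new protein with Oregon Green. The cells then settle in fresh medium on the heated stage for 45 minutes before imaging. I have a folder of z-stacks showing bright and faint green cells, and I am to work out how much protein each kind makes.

The settling period is what worries me. At 37°C, mitophagy keeps carrying labeled protein into lysosomes, where it is degraded and the dye may be quenched. Signal can fall within half an hour to an hour, so a faint cell could have been bright when staining ended. Cells with little old label lose green fastest, which means equal settling times won't make the comparison fair. I need new images taken straight after washing.

I'll keep the old label, block and synthesis interval, then stain with 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C. Tag-negative and freshly blocked cells will go alongside. After two or three cold washes, spinning five minutes at 4°C, I'll spin an aliquot onto chilled glass and image immediately with the heater off. That is my best estimate of synthesis, though it includes turnover up to that moment.

Tagged cells must clearly outshine both controls. Otherwise I'll wash more or use less dye. If only a warm rest clears the haze, I'll use the shortest that works and check that subsets retain similar fractions of signal.

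Right after labeling, other aliquots will return to 37°C with 20 nM bafilomycin A or vehicle, for imaging at 30, 60 and 120 minutes. Using a fresh aliquot each time avoids cumulative bleaching. Another gets 1 µM CCCP for two hours as a positive control for loss.

I'll group cells by old-label intensity and, using a tracking dye, division number. For each group, S(t) is median green intensity minus the time-matched tag-negative median, and retention is S(t)/S(0). Faint cells that emerge only with warming, and become rarer with bafilomycin, indicate clearance. Protection may be partial, and I can't distinguish quenching from destruction this way. Cold mounting and background subtraction are untested precautions, so I'll try them on spare cells first.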